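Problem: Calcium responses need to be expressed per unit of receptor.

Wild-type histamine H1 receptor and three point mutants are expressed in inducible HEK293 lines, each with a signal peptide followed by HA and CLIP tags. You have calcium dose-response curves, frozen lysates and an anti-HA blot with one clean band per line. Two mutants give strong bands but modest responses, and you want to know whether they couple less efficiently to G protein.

Remeasure the denominator with an anti-SNAP antiserum that recognizes CLIP before drawing conclusions about coupling. With this tag arrangement, anti-HA can miss the mature, N-glycosylated receptor even after denaturation, and that form may be most of the total. A mutant that matures poorly could then look overexpressed and badly coupled.

Run parental, uninduced and induced lysates beside cells kept in about 6 µM tunicamycin throughout induction. On the anti-SNAP/CLIP blot, receptor bands should be absent from parental cells, and tunicamycin should replace the slower, mature band with a faster one. Subtract background and calculate total receptor as (mature + immature) / loading signal. Calculate mature / (mature + immature) for each mutant as well.

Because intracellular receptor counts toward the total, check surface levels with a cell-impermeant CLIP substrate and compare responses at similar surface expression before blaming coupling.

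Evidence for this antibody bias is limited to one construct and one reagent. Probe identical lysates with both antibodies, and keep your original values only if the patterns match.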